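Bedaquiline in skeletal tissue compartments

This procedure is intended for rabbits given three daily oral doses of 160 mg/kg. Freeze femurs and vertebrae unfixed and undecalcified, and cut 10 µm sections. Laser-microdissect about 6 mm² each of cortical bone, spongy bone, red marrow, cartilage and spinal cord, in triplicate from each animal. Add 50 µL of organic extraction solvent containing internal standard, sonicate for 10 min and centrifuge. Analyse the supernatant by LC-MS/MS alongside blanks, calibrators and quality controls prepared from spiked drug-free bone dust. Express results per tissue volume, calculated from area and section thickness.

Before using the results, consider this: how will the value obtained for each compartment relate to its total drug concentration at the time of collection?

Brief solvent extraction of microdissected sections comes from work on soft tissues. It relies on solvent reaching the drug, the drug being reversibly bound, and area times thickness representing the sample. Mineralized bone most obviously challenges the first two, and spiked dust cannot fully test them, because added drug may sit on the surface.

Your sections are only 10 µm thick, however, so nothing lies more than 5 µm from a face, and canaliculi and cutting cracks shorten that path. As a rough estimate, diffusion would have to be over ten thousand times slower than in free solvent for ten minutes to fall seriously short. Each sample is just 0.06 µL, giving about an 800-fold solvent excess. Bedaquiline is also a lipophilic base that associates with membranes and lipids, without the strong calcium-binding groups that anchor bisphosphonates or tetracyclines to mineral. Some retention is possible, but a loss large enough to create a severalfold difference from marrow is unlikely.

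Lipid-rich marrow and cord could also suppress ionization differently from bone-dust calibrators. With so little tissue in the extract, and an internal standard to compensate, that effect should be small. Freezing without fixation or decalcification avoids the baths that could leach or redistribute drug.

Each value should therefore approximate the total bedaquiline concentration in the outlined tissue at collection, within ordinary assay and section-thickness error. The figure covers bound plus free drug per tissue volume, including any marrow within a spongy-bone outline. If cortical bone reads well below marrow, take that as a real difference in distribution.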